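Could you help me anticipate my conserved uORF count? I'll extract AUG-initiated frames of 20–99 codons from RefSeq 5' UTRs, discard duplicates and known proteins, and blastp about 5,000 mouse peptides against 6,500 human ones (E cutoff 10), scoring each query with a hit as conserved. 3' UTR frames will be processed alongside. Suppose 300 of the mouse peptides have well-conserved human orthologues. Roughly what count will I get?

Your count depends on how often an unrelated peptide passes the cutoff. An E value of 10 means that about ten alignments scoring that well are expected by chance for each query. It already accounts for database size, so your small human set offers no protection. Under the ideal Poisson model, the probability of at least one chance hit is 1 − exp(−10), which is effectively 100%.

Very short peptides will fall somewhat below that expectation because BLAST needs seed matches and its statistics are approximate at these lengths. But even two chance hits per query would give about 86% of them a match. For your total to stay near 300, only around 1% of the other 4,700 could match. The 3' UTR frames should also hit at a very high rate, revealing the problem, but subtracting two nearly saturated rates won't recover the true number.

Expect roughly 4,500 to 5,000 peptides scored as conserved, perhaps somewhat fewer if the shortest frames dominate, with your 300 buried among chance matches. To get a meaningful count, require each hit to come from the 5' UTR of the orthologous human gene and to cover most of both peptides. Tightening E to about 0.001 would also cut nominal chance matches to around five, although biased composition adds more and some short orthologues will be lost. Then apply the same filters to length-matched 3' UTR frames to estimate the remaining background.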